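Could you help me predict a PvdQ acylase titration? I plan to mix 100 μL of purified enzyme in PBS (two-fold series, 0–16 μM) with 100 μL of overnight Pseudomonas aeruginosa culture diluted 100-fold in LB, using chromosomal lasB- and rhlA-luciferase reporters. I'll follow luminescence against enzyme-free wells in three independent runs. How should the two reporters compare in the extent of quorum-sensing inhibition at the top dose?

I start with what PvdQ can cleave. It prefers long-chain acyl homoserine lactones, so it should destroy 3-oxo-C12-HSL, the LasR signal, while leaving C4-HSL, the RhlR signal, essentially untouched. Mixing equal volumes makes the top dose 8 μM if 16 μM is the stock. That is ample enzyme for a signal that accumulates to low micromolar levels over hours, and the signal leaves the cells, so the enzyme can reach it.

The lasB promoter responds directly to LasR, with some RhlR input, so I expect it to fall strongly. The rhlA promoter depends mainly on RhlR, but LasR promotes expression of both rhlR and rhlI, so it should fall too. That dependence is incomplete, however, and the Rhl system can switch on late with little Las activity as cells approach stationary phase.

Could the enzyme simply slow growth and dim both reporters? To mimic strong inhibition, it would have to cut cell density substantially or delay the culture appreciably. PvdQ is one of this organism's own enzymes, has no expected bactericidal activity, and removes a signal that isn't needed for growth in LB. Provided the enzyme-free wells get the same volume of PBS, the medium is equally diluted throughout. I therefore think a growth artefact is unlikely, and reading optical density alongside luminescence will confirm that.

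At the top dose, I expect both reporters to be clearly inhibited, with lasB probably suppressed more completely and rhlA showing a partial reduction or delayed induction. The size of the gap will depend on reading time, and it may be small early on and widen as rhlA recovers. I would compare luminescence per unit optical density around each control's induction peak and across the full time course, reading the rhlA decrease as a downstream consequence of Las inhibition.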